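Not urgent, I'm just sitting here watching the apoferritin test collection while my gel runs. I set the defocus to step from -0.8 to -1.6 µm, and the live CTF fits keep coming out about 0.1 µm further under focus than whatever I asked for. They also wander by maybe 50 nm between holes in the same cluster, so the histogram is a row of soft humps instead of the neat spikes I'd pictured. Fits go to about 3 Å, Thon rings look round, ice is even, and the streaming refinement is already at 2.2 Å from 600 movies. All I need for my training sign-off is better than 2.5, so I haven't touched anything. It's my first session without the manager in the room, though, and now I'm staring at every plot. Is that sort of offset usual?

Yes, that's entirely usual, and you were right to leave it alone. A steady offset of 0.1 µm commonly comes from autofocus calibration or a small height difference between the foil where you focus and the ice you image. The 50 nm scatter is normal too, because the grid is never perfectly flat and one focus measurement serves the whole cluster. Soft humps are what that histogram should look like.

Neither costs you anything. Processing uses the measured defocus of each movie, and the spread helps fill in the CTF zeros. At 2.2 Å from 600 movies, you are already comfortably past your sign-off target.

Let it run, save the FSC curve and CTF summary for your manager, and go and check your gel.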